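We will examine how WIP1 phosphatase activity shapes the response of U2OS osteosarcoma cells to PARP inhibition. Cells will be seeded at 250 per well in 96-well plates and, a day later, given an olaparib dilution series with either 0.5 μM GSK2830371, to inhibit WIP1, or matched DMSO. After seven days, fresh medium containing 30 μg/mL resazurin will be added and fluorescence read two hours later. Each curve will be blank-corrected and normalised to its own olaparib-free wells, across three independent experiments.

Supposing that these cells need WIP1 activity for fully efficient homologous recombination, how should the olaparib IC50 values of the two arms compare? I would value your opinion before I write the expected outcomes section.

Olaparib produces replication-associated lesions that require homologous recombination for repair. If WIP1 supports that repair, its inhibition should make each dose more damaging, and seven days allows enough divisions for this to show.

If the comparison proved misleading despite good controls, one unseen cause could be GSK2830371 acting on another target, which matched DMSO cannot reveal. That target would have to alter olaparib sensitivity specifically, since normalising each arm removes a simple effect on growth. The compound binds allosterically through a flap region distinctive to WIP1, and 0.5 μM is a modest cellular dose, so this is unlikely.

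Another cause could be a plateau in the olaparib-free wells. Roughly six or seven doublings would give 16,000 to 32,000 cells, approaching confluence only at the end. With a two-hour resazurin incubation, this might slightly compress the top of the curve, but is unlikely to change the order of the arms.

The expected outcome is therefore a lower olaparib IC50 with GSK2830371 than with DMSO. The shift will probably be moderate, since recombination is only partly impaired. Enhanced p53 signalling may also contribute, so its size should not be treated as a direct measure of the repair defect.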